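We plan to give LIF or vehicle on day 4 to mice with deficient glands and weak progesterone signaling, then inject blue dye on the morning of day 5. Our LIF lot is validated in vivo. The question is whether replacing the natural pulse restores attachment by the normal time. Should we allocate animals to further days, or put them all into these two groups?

Inactive protein is the usual fear, but your lot is validated. More interesting is that you're timing impaired animals by healthy ones. That can disguise delay as inability, as when marrow progenitors that need over two weeks to make dendritic cells are dismissed after one. Similarly, a slowly primed uterus can ignore LIF on day 4 yet respond on day 5.

That misleads only if you're asking about eventual capacity. Your endpoint is punctual attachment, so a late uterus is correctly counted as negative.

Put all the animals into your two groups. Randomize within litters, inject on day 4, and score blind on day 5. Treat each female as one replicate, and report the proportion with attachment by that morning.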